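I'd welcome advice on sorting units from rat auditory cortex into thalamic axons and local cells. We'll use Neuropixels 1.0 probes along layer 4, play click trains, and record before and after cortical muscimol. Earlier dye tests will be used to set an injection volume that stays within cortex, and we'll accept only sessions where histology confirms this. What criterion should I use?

People usually fear muscimol leaking into the thalamus, but your histology requirement addresses that. I'd think harder about using an inhibitor to divide a mixed signal in two. Even a well-placed inhibitor can weaken the component it supposedly spares, and that loss is then charged to its target. In honey research, catalase is added to remove antibacterial peroxide, yet it can also weaken another active ingredient, methylglyoxal, so peroxide's importance gets overstated.

Your supposedly spared component is the thalamic axons. They might slow because cortex stops exciting the thalamus, or because they respond to muscimol themselves, though both ideas are untested. Sorting by suppression alone could leave you with too few axons and a mixed cortical group.

In mouse visual cortex, the axons' rate can fall by some 80%. Other labs' findings are inconsistent, and your species and area differ, so check it directly. Start with waveforms: keep small clusters, average the raw signal over all channels, and seek a second peak outlasting 1 ms, using a spread of over 10 channels as a guide. Next ask which of those units retain some firing where nearby cells are practically silent. Call these putative axons, and leave disagreements unlabelled. Finish with tetrodotoxin in the medial geniculate nucleus, which should remove what firing they have left.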